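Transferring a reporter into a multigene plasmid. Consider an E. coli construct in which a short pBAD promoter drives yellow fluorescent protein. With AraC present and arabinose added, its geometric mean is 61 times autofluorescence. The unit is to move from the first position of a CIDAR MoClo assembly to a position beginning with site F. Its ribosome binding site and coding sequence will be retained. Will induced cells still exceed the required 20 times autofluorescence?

Such fluorescence values reflect the promoter together with the DNA immediately before it, which RNA polymerase also binds. A new assembly position puts a new scar there. For short pBAD, site F is particularly unfavorable, and a loss of around tenfold should be allowed for despite the unchanged parts.

Expected brightness is 1 + (B - 1)/f, where B is the present multiple of autofluorescence and f is the fold loss. The result, 1 + 60/10 = 7, misses the requirement.

Retain the original junction if possible. Adding a supposedly inert spacer merely substitutes another untested context. If the move is essential, proceed as follows.

1. Measure every intended junction and choose the worst for library construction.
2. Place 36 random bases between scar and promoter by inverse PCR with two 5'-phosphorylated primers, each bearing 18 degenerate bases, then DpnI digestion and blunt ligation.
3. Screen about two 96-well plates by cytometry, with AraC present, both with and without arabinose.
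4. Retest and sequence clones matching the original in both states.
5. Keep spacer and promoter together, and confirm performance behind another junction and in the final plasmid.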